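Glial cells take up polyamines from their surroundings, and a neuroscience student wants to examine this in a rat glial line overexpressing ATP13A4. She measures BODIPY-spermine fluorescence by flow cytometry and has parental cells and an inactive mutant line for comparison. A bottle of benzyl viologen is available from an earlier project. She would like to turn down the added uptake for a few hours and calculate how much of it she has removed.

The probe is thought to enter endosomes first and then be pumped into the cytosol. A drug could therefore reduce fluorescence by acting upstream of the pump, on a step that only some cells use. This may explain, though it is unproven, why benzyl viologen inhibits native uptake in one line yet spares ATP13A4-driven uptake in another. A substrate analog instead competes with the probe for uptake, which points to methylglyoxal bis(guanylhydrazone), or MGBG.

She should therefore expose all three lines to 10 µM MGBG or vehicle for 30 minutes, add 1 µM probe for two hours, wash, and measure.

Each background-corrected mean contains native uptake, but only wild-type overexpressers add extra pumping. The difference D = wild type − mutant thus isolates that activity. The share surviving treatment is D(treated)/D(vehicle), so the share removed is 1 − D(treated)/D(vehicle).

MGBG has other targets and is more toxic to overexpressers, so she must monitor viability. Because the overexpression evidence comes only from breast epithelial cells, she should calculate this fraction for both drugs in her glial line before committing.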